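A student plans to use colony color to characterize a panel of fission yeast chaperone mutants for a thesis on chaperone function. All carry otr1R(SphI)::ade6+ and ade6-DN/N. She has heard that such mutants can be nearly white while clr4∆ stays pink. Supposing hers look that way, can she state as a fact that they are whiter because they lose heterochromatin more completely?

**1. Can she give that explanation as fact?**

No. The clr4∆ strain already lacks all H3K9 methylation. It is pink with this deletion allele, though paler with the missense allele ade6-m210. Some chaperone mutants are nearly white while still keeping subtelomeric heterochromatin, and why they are whiter is unknown.

**2. How should she establish the color difference?**

Because findings vary among labs, she should streak her mutants with the parent, clr4∆ carrying ade6-DN/N, and a native ade6+ strain on one low-adenine YES plate. After four days at 30 °C, clr4∆ shows the shade of complete loss. She should record matching and whiter mutants separately. Better growth without adenine would not support her explanation, since chaperone mutants can outgrow clr4∆ there.

**3. What belongs in the thesis?**

Reporter RT-qPCR will establish whether each mutant is desilenced. Measuring tlh RNA, followed by H3K9me2 ChIP at dg and tlh relative to act1, will show where heterochromatin remains. She should base claims about loss on those measurements and report the extra whiteness as an observation whose cause is unknown.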